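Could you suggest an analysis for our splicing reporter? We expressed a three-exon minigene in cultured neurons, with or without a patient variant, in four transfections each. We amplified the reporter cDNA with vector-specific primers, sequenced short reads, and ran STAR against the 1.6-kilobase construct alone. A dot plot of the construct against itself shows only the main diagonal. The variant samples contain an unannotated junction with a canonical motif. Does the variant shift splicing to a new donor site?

Most people would first check the junction's overhangs and replicate support, then compare its usage between constructs. That is the right plan for your experiment.

Those checks fall short when a reference contains similar sequences close together. STAR can then split a mismatched, unspliced read between two copies and report a convincing intron, so junctions need screening for flank similarity and copy number. Your dot plot shows no internal repeats, and the construct was the whole reference. There is no second copy for a read to jump to, and that screen would add nothing.

Remove poor-quality reads, require a reasonable overhang on both sides, and inspect the alignments near the variant. For each transfection, divide the reads using the new donor by all reads using either donor with the same acceptor. Compare these proportions between constructs, treating transfections as replicates. Since PCR can favor shorter products, read the proportions as relative measures. Confirm the product by gel and Sanger sequencing. A consistent increase supports a donor shift in this reporter.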